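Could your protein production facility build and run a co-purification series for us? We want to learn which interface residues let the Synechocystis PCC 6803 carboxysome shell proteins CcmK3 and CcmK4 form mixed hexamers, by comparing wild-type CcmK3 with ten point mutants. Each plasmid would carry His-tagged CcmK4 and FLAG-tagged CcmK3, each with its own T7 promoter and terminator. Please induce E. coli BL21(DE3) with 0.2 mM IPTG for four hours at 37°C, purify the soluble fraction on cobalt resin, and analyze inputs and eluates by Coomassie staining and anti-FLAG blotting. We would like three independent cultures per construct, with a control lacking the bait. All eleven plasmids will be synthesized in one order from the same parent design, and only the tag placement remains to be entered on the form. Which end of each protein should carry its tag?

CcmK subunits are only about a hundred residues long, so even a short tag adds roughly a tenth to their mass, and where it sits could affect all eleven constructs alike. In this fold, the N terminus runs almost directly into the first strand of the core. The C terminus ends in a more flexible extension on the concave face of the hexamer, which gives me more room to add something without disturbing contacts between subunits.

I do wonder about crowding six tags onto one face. Can the shared fold really tell me that these two particular proteins will tolerate it? A flexible tail leaves room for a tag, but it is also exposed to proteases, and clipping it from CcmK4 would remove the handle we purify by. Either terminus might also affect expression or mixing differently in the two paralogs. Your mutants will be read as losses from the wild-type FLAG signal, so a parent that gives only a faint band would leave all ten hard to interpret, however many cultures we grew.

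We can run the project, but I would hold the mutant order and first make four wild-type plasmids, with His at either end of CcmK4 and FLAG at either end of CcmK3. We would co-express and purify them side by side under your conditions, since a subunit may behave differently with its partner present. His-tagged CcmK4 with FLAG-tagged CcmK4 would show what efficient mixing looks like. Then enter on the form whichever arrangement gives intact, abundant bait and the strongest CcmK3 band above the control lacking bait.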